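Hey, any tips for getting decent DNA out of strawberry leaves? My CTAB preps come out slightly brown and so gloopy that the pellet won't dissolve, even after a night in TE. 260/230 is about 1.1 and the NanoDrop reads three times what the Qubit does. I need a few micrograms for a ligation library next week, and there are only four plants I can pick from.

The gloop is most likely polysaccharide and the brown is oxidised polyphenol, so add a sorbitol wash before lysis. Grind 0.5 g of young, folded leaves in liquid nitrogen, ideally after keeping the plants dark for 48 hours. Wash in cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and 1% fresh mercaptoethanol. Spin at 3,000 g for five minutes and repeat until the supernatant is no longer viscous.

Lyse in CTAB with 1.4 M NaCl and 2% PVP, treat with RNase, extract twice with chloroform, and precipitate briefly with room-temperature isopropanol. Don't overdry the pellet.

Try one plant first. Trust the Qubit, and aim for 260/230 near 2 with the readings within 1.5-fold. If it falls short, clean up on a Qiagen Genomic-tip.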